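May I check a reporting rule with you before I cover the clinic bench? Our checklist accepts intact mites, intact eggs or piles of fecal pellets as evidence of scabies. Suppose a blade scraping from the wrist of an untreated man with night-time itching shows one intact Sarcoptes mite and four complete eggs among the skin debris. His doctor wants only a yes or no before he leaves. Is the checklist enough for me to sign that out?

Yes, it is. A checklist like yours runs into trouble when a scraping holds only pieces of mite or eggshell, with no pellets, because it then gives a negative despite the mite material on the slide. That matters when you are relying on a negative result or counting positives across many patients. Your slide would have an intact mite and complete eggs, either of which settles the doctor's question. Finding or classifying fragments in the debris could not change the answer. Use the checklist as it stands and report the scraping as positive for scabies.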